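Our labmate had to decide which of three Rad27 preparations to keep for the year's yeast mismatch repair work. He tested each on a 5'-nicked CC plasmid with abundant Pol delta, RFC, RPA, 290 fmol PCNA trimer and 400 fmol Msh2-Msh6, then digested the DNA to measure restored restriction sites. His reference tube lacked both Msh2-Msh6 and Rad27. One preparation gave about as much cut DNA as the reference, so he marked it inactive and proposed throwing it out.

Keep that preparation until it has been compared with the right control. The reference tube reports strand displacement by Pol delta, which restores the site without excision. His test tubes contain about 1.4 Msh2-Msh6 per PCNA trimer, and such a slight excess nearly eliminates displacement product. The effect depends on PCNA interaction and does not require mispair binding. An inactive nuclease should therefore leave an almost empty product lane. Matching the reference suggests substantial activity.

To choose among the preparations, repeat the assay with the core mix alone, with Msh2-Msh6, with each Rad27, and with both. Use equal nuclease amounts, starting near 5 pmol per 10 µL. Confirm that Msh2-Msh6 alone drives the yield close to zero and that added PCNA reverses this. Then rank the preparations by mature product gained over that nuclease-free Msh2-Msh6 tube.

Count product as mature when both fragments run at their expected sizes, and record total cutting separately. The original reference should show one slow fragment, which carries the displaced flap.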